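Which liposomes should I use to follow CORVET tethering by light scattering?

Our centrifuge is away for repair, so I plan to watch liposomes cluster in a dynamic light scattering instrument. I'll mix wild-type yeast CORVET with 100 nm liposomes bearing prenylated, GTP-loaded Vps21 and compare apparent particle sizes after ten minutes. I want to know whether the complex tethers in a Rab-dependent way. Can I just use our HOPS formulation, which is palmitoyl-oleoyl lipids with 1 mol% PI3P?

Change the lipids first. CORVET is much more selective than HOPS, and in pelleting assays it needs both high PI3P and a suitable background. Expect the same with scattering, since your detector can only see clusters that actually form. Your formulation could make good protein look dead.

Mix, in mol%, 10 PI3P, 37.6 PC, 18 PE, 4.4 PS and 2 PA (these last four all dilinoleoyl), 18 soy PI, 8 ergosterol, 1 dipalmitoyl CDP-diacylglycerol and 1 fluorescent PE. Choose a dye that your laser won't excite. Simply topping up your present mixture won't do, because CORVET fails on the palmitoyl-oleoyl version even with high PI3P.

Load one Vps21 per 1,000 lipids, and incubate 0.17 mM lipid with 100 nM CORVET for 10 minutes at 27 °C. Count only size increases beyond both a buffer-only sample and CORVET with Vps21-free liposomes.

CORVET may recognise PI3P itself, or may just need strong negative charge on a loosely packed membrane. The recipe works in either case, so make it for your first run.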